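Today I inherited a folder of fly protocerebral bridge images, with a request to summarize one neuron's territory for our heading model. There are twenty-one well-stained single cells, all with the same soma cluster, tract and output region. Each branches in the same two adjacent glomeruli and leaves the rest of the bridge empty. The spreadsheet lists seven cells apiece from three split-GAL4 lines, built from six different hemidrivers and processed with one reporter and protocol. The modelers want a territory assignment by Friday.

Before I enter such a small territory, I should ask whether the neuron really grows that way. If everything came from one line, I would hesitate. A driver can apparently cut short the arbors it labels, and good staining in many brains would not expose that. I would need to examine known types in that line and find this cell somewhere independent.

But the spreadsheet shows three lines with no hemidriver in common, and the same two glomeruli are filled in all of them. A defect peculiar to one line cannot explain that agreement. The reporter and protocol match, and the soma, tract and output region identify the cell without my relying on its width. I already have the confirmation I would have sought.

So I will do the usual job. I will score each cell's glomeruli against the neuropil outline, divide arbor width by bridge width, and summarize the values. I will report twenty-one cells from three lines and give the modelers the two-glomerulus territory. It needs no correction, further crosses or full-width version.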